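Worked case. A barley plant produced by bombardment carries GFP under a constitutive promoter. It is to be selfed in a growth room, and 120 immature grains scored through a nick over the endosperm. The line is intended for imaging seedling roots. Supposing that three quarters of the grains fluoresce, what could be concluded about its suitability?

The observation is made in one tissue, while the intended use lies in another. Shared inheritance puts an insert in both, but does not oblige both to express it. Here the ratio would be consistent with one locus active in endosperm. To conclude that three quarters of the roots will glow could mean adopting a useless line.

In bombarded wheat, endosperm overstates seedling expression by roughly a tenth, and some events give no fluorescent seedlings. Neither a constitutive promoter nor 3:1 segregation ensures agreement. Silencing and the endosperm's triploid dosage are possible, unproven explanations. Barley should be suspected too, although its rate may differ.

Suitability therefore remains open until both tissues are scored grain by grain. Isolate immature embryos, including some from dark grains, germinate them for a few days, and record each beside its own endosperm. Thirty positive endosperms without a mismatch would put the failure rate below about 10%, with 95% confidence. Repeat for every candidate event, and accept a line on the fluorescence of its roots.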